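Tetramer probes are designed to count T cells that recognise a given antigen, by binding their receptors. In tumours, after vaccination against a self antigen, they can miss cells that still respond to it. These impaired cells probably have receptors too sparse or weak to hold the probe.

Likewise, a reporter of JNK stress signalling in fly tissue marks dying cells after brief injury and recovery, but fades from them after prolonged injury, probably depleted by death itself. In both cases, the cell's condition undermines its detection.

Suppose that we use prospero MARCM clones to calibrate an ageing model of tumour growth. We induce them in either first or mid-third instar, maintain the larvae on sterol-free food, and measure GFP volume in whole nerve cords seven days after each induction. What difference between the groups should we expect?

GFP, like the probe and the reporter, depends on the state of the cells counted. Most early clones contain Chinmo-positive cells that sustain growth, whereas almost no late ones do. Early clones should truly be larger, but GFP should exaggerate the gap, inflating the model's age effect.

The reason is that, with pupariation blocked, late-induced neuroblasts become quiescent-like within about a week, and many lose GFP although Miranda remains. Calibrate instead on counts of contiguous, supernumerary Miranda-positive cells. Calculate the GFP-positive fraction, f, separately for each group. A green-only count misses 1 − f, and one group's value cannot correct the other's.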